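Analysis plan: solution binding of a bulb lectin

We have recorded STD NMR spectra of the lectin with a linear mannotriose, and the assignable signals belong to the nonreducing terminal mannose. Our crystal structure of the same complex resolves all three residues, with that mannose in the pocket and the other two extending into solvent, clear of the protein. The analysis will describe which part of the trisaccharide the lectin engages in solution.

We will use standard epitope mapping, calculating (Ioff − Ion)/Ioff from off- and on-resonance intensities and listing overlapped protons as undetermined. Signals confined to one residue understate a motif when its neighbour touches the protein through hydroxyls or poorly resolved positions. Where that is possible, a monosaccharide glycoside and a linkage isomer must be tested. Our structure places both remaining residues away from the protein, which accounts for their silence. We will therefore add no ligands and report recognition of the terminal mannose, supported by both kinds of data.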